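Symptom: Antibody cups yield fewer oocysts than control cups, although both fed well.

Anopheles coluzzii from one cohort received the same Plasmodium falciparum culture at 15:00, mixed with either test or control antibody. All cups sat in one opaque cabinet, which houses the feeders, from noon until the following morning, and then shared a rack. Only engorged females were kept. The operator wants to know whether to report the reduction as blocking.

Action: Report it as blocking, with the usual uncertainty. False blocking can arise when controls are darker than treated mosquitoes around the meal, because darkness from a few hours beforehand until the next morning can raise oocyst prevalence and intensity. Matching the hour and choosing engorged females does not reliably prevent that. Here, however, every cup spent that period in the same cabinet, so lighting cannot explain the gap. Calculate 100 × (1 − treated/control) for prevalence and mean oocyst count, and give the control values alongside. No correction is needed.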